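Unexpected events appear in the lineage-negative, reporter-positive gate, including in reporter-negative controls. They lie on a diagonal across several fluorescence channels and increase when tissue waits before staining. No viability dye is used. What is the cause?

These are almost certainly dead or dying cells. Their broad autofluorescence and nonspecific antibody binding produce the diagonal, they accumulate as tissue waits, and their presence in reporter-negative controls shows that the signal isn't from your reporter.

1. Add a viability dye. Use DAPI at about 0.1 to 1 µg/ml just before acquiring unfixed cells, or a fixable amine-reactive dye in protein-free PBS before fixation. Choose a channel well away from the reporter.

2. Shorten the wait. Keep tissue on ice in medium with 2 to 5% serum, process in small batches and include DNase I during digestion.

3. Gate out debris, doublets and dead cells first, then set the reporter gate using an identically treated reporter-negative sample.

To confirm, split a reporter-negative tissue, process half immediately and delay the rest, then stain both with the dye. The diagonal should be mostly dye-positive and larger after the delay.

Any viable remainder is probably autofluorescent macrophages or eosinophils. Plot the reporter against an empty neighbouring channel and keep only cells displaced from the diagonal towards the reporter axis. The same plot can help salvage existing files, although frequencies from delayed samples will remain less reliable.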